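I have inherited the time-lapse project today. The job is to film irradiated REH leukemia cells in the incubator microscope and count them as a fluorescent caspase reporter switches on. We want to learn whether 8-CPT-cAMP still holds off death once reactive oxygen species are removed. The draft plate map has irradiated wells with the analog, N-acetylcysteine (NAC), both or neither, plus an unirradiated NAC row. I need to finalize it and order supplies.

NAC and 8-CPT-cAMP together kill these cells even without radiation, apparently for reasons other than scavenging. My camera would record that apoptosis just as a cytometer would, and I could mistake it for protection disappearing. The NAC row would reassure me falsely.

I will order ascorbate, use it at 100 μM an hour ahead of the analog, and verify that it lowers oxidants. I also need an unirradiated plate carrying all four treatments. If its combination curve climbs clearly above both single-agent curves, I must change scavengers, because subtracting curves will not help.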